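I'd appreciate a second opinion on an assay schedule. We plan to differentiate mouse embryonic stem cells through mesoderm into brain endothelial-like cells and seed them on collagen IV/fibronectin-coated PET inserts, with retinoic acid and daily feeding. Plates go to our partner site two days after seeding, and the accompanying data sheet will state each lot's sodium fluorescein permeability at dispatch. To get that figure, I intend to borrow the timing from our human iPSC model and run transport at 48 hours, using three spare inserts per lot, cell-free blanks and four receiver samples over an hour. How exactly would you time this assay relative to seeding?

My first concern is that mouse cells often develop faster than human cells, so their barrier could peak and start declining before 48 hours. That would matter if the data sheet claimed peak tightness. It promises permeability at dispatch, though, and dispatch is two days after seeding. Even if the peak comes at 24 hours, the later measurement is the one that describes what leaves the building.

Could the materials distort that number? The PET membrane and its coating resist diffusion and may retain a little dye, but identically coated blanks account for that. Retinoic acid can alter transporter expression as well as junctions, and fluorescein is a substrate for some organic anion transporters. That would complicate a claim about purely paracellular leak, but the sheet simply reports fluorescein permeability. Phenol red and pH can affect the fluorescence, which ordinary standards in the same buffer handle. Handling and residual dye cannot harm the shipped cells because the assay uses spares.

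Feeding is the step most relevant to timing, since a medium change also brings a shift in temperature and pH and some mechanical disturbance. Any resulting leak should be brief, and a consistent interval keeps it from looking like variation between lots. Three inserts are reasonable for a lot estimate, and four samples are enough to check that the slope is linear.

I am fairly confident the schedule is right as proposed. I would run it at 48 hours after seeding, on the day of dispatch, with the spares fed alongside the shipped plates and allowed the same settling time for every lot, about two hours after the last medium change. Add fluorescein at 48 hours, sample at 15, 30, 45 and 60 minutes, and report the blank-corrected permeability with its time after seeding.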